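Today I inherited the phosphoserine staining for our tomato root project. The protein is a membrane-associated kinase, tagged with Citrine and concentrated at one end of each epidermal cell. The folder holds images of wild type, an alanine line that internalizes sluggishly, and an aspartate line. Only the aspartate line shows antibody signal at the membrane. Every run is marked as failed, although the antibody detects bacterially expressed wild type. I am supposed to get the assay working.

I doubt the pass rule before I doubt the staining. Citrine shows total protein, and the phosphorylated form might exist only briefly after leaving the membrane. The bacterial protein may simply have phosphorylated itself. Aspartate cannot be removed by phosphatases, so an antibody that binds it could stain those membranes alone.

First I will blot wild-type, phosphatase-treated, alanine and aspartate proteins. If the mimic is detected and the dephosphorylated and alanine forms are faint, it becomes my candidate detection control, and its membrane signal argues against poor penetration.

The sluggish alanine line tells me to look inside. I will stain wild type with and without 10 µM brefeldin A for 30 minutes, confirm trapping by Citrine, and score intensity and colocalization separately for membrane and interior. Alanine roots and a knockout lacking epitope-sharing relatives get identical treatment.

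After independent runs fix the thresholds, passing will require mimic staining that follows Citrine and an internal gain in treated wild type that negatives lack. The precedent is just one antibody, and the drug might induce phosphorylation, so I will claim no mechanism.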